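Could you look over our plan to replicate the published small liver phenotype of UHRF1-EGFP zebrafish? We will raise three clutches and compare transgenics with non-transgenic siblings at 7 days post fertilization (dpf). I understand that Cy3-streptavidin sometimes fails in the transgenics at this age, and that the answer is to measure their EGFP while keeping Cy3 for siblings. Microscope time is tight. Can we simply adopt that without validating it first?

Adopt it as your working method, but build an anatomical check into the replication. You heard correctly: these livers can be Cy3-negative at 7 dpf while siblings stain normally, and EGFP still shows them. The likeliest reason is that excess UHRF1 wears down hepatocyte specialisation, biotin enrichment included. The two labels agree on area at 5 dpf, but two days later some abnormal tissue could lie outside the green outline, overstating the very phenotype you hope to confirm.

Here is what I would do.

1. Fix part of each clutch at 5 dpf and the rest at 7 dpf.
2. At each age, stain the genotypes together with 1:500 Cy3-streptavidin overnight at 4°C in the dark, and add a nuclear counterstain.
3. Capture all three channels in one sitting. Note how many livers lack Cy3, and keep them in the dataset.
4. Outline the left lobe in each available label and compare it with the boundary shown by the nuclei.

Where they agree, report transgenic EGFP against sibling Cy3 and say so. If neither label tracks the anatomy, judge the replication on counterstain outlines for all fish.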